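Does a brighter brain mean busier neurons? Through a mouse's cleared skull, running can raise fluorescence even from a protein that ignores calcium, possibly because constricting vessels leave less blood to absorb light. In general, tissue can alter a detection channel independently of the target, and target-insensitive controls expose this.

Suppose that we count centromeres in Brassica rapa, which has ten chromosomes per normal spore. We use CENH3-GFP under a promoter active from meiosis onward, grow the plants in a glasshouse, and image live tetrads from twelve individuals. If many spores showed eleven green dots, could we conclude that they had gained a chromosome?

This count likewise assumes that the tissue contributes nothing. The apparent eleventh centromere corresponds to the apparent neural activity, and a nontransgenic plant to the calcium-insensitive mouse. In the related Arabidopsis, meiocytes, tetrads and young microspores can carry one green autofluorescent dot, which vanishes at the mid-uninucleate stage. A similar dot here would make normal spores seem aneuploid.

Laboratories' findings are mixed, and Brassica needs its own calibration, so gain remains unproven. Image nontransgenic and reporter bud series with identical settings. Arabidopsis counts are made in late uninucleate microspores, whose single nucleus is labelled and decondensed, so try that stage first. If controls are blank there, count three replicates of at least 100 spores. Persistent elevens would then support gain.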